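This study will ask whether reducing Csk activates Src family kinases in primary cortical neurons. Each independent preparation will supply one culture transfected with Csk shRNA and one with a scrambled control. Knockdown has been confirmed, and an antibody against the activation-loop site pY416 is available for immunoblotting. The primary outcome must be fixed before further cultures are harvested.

**Primary outcome.** We will measure surface-associated pY416 relative to input. Csk acts at the plasma membrane, and unaffected internal kinase probably dilutes the response. Whole lysates may therefore barely change, even after normalization to total kinase.

**Samples.** Intact cultures will receive 0.5 mg/mL sulfo-NHS-biotin for 30 minutes at 4°C, followed by a glycine quench. Lysis will use 1% Triton X-100 with protease and phosphatase inhibitors. SDS is excluded because the unlabeled kinases must remain bound to labeled surface proteins. After reserving input, we will capture complexes on streptavidin beads, wash them, and blot both fractions together at unsaturated loads in fixed proportions.

**Statistics.** For each culture, R = pull-down pY416 / input pY416. Paired knockdown-to-control ratios of R will be tested against one by a one-sample t test. A pilot will determine replicate numbers.

**Interpretation.** Both signals will also be reported separately. Increased pull-down signal with stable input will support local activation, and total Src and Fyn blots will assess recruitment. Because evidence for this approach is limited, we will confirm with a second shRNA.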